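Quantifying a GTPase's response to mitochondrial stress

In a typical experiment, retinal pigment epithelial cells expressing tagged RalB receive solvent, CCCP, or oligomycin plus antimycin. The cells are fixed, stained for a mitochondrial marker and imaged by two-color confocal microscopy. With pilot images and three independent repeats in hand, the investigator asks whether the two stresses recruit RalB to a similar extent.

RalB is a membrane-trafficked protein, so it can reach mitochondria without occupying the same pixels. It tends to form adjacent puncta with CCCP and rings with oligomycin plus antimycin. Overlap and within-mask intensity may thus undercount the responses unequally, while a local background ring can convert accumulation into apparent depletion.

Examine cross-sectional intensity profiles under every treatment. Where any show separated peaks, apply a proximity index to all conditions. Clean each channel with median and top-hat filters, and threshold it. At each position of a moving window, compute min(m/p, p/m) × (m + p)/(2u), where m, p and u are the mitochondrial, RalB and union areas. Omit windows lacking either channel, average the rest, and compare repeat means. Select the window from powers of two using only the pilot controls.

Support for this index is limited to overexpressed proteins in one cell line. Test it by varying thresholds, counting omitted windows, and comparing puncta-to-mitochondria distances with locally randomized positions. An increase indicates nearby accumulation and leaves membrane insertion unresolved.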